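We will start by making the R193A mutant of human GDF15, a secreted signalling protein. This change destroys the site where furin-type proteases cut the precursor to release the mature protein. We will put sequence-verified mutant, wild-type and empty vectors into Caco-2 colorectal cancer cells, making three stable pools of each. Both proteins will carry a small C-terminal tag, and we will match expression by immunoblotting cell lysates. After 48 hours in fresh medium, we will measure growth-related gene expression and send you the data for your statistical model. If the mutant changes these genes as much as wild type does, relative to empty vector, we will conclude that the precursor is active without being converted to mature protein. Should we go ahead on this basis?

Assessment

The conclusion requires mutant cultures to contain too little mature GDF15 to explain the response, so we should ask how much might be there. Vector effects and integration sites are lesser worries, since each pool averages many insertions and we have three pools per construct with an empty control. The tag could reduce activity, but both proteins carry it, and an inactive wild type would be obvious.

Caco-2 cells can make their own GDF15, although that background is also present with empty vector. It would explain a mutant effect only if the mutant altered its production or processing. That is possible, but there is a more direct route to mature protein.

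Removing one arginine disables the usual furin recognition site, yet leaves neighbouring basic residues and an exposed linker available to other proteases. These can act during secretion, at the cell surface or in the medium, with 48 hours to do so. Suppose a million cells release 100 to 1,000 ng into 2 mL. For a mature dimer of about 25 kDa, that represents roughly 2 to 20 nM. Cleavage of just 5% would supply 0.1 to 1 nM, a range in which many signalling proteins act strongly. We do not know the sensitivity of these cells, but if the response saturates there, twentyfold less mature protein could look identical to wild type. Lysate blots would miss this, because mature protein is exported, and lysates could show clean precursor in both cases. No statistical model could separate the explanations from those expression data.

We should make the pools, but not adopt that interpretation yet, as residual cleavage is a substantial risk, though not a certainty. We should first quantify mature protein in concentrated 48-hour medium by immunoblot, using a mature-domain antibody and standards, then give empty-vector cells that amount, or the detection limit if none appears. Precursor activity becomes a reasonable reading only if this dose falls clearly short of the mutant's effect.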